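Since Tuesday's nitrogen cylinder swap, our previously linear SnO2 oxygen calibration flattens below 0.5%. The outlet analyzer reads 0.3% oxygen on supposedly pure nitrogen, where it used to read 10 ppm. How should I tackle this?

You almost certainly have an air leak at the new connection or a contaminated cylinder. A 0.3% oxygen background swamps your lowest steps, which explains the flattening.

Check the grade on the label, then pressurize and vent the regulator five to ten times to clear trapped air. Leak-test the cylinder connection and anything else disturbed on Tuesday, replacing the washer if there is one.

If the reading stays high, connect the analyzer directly to the regulator and vary the flow. Oxygen that falls at higher flow indicates a leak, while a steady 0.3% means you should swap the cylinder. A clean reading puts the fault downstream.

Once the outlet is back near 10 ppm, let the sensor settle hot, recalibrate, and repeat the low-oxygen measurements made since Tuesday.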